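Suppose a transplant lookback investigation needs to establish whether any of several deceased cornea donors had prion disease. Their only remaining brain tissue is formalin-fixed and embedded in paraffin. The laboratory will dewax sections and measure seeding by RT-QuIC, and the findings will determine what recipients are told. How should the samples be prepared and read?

Most people would maximize tissue and believe any signal. Yet in at least one assay of such material, both cases and some negatives react at 10⁻² to 10⁻³. A signal there cannot alone establish disease.

Any carried-over seed would persist in its homogenate, so first deface and sample using separate new blades, and recut suspects. Dilution to 10⁻⁴ improves separation but loses some weak cases, so it is a starting point that controls must test. Therefore, titrate positives and dozens of matched negatives, and judge the donors where those groups separate best.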